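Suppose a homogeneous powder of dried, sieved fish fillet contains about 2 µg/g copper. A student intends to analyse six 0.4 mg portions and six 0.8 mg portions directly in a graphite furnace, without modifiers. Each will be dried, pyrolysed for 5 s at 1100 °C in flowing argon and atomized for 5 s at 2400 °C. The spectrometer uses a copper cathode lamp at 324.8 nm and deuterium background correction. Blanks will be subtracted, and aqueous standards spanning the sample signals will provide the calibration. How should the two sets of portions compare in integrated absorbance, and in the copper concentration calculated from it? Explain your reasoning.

At 2 µg/g, the 0.4 mg portions contain about 0.8 ng of copper and the 0.8 mg portions about 1.6 ng. Integrated absorbance follows the amount of copper atomized, so the larger portions should give about twice the blank-corrected signal. Dividing the copper found by the portion mass should then give the same concentration for both sets.

Background correction could in principle upset this. A deuterium lamp measures background averaged across the spectral bandpass, whereas the copper lamp samples one very narrow line. If the vaporized fish produced finely structured molecular absorption there, for example from phosphate-derived PO, the instrument could subtract too much or too little.

To matter, that error would have to be an appreciable fraction of the copper signal. Pyrolysis at 1100 °C in flowing argon drives off most of the organic matter and much of the volatile salt before the measurement, leaving a little char and at most a few tens of micrograms of ash. Molecular absorption from this residue should be weak near 324.8 nm. By contrast, roughly 5–10 pg of copper gives an integrated absorbance of 0.0044 s, so these portions should give several tenths of a second or more. Any mismatch in correction should be small beside that.

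Signals this strong may bend the calibration slightly, putting the absorbance ratio a little below two, but standards spanning the sample signals account for that curvature. Using peak area also largely compensates for differences in how quickly copper leaves the solid and the dried standards.

The straightforward expectation therefore holds. The 0.8 mg portions should give roughly twice the integrated absorbance of the 0.4 mg portions, and both sets should yield about 2 µg/g copper, within the scatter of the six replicates.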